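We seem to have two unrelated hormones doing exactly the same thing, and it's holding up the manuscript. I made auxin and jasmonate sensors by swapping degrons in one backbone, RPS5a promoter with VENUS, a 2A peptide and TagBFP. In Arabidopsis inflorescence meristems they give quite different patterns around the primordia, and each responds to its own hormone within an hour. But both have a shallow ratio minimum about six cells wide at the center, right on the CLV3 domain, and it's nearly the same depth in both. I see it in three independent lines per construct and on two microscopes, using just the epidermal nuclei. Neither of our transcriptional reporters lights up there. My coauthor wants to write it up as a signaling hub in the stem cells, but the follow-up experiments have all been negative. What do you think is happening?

My best bet is your shared backbone. RPS5a-driven VENUS-2A-TagBFP reads low at the center of this meristem even without a degron, so both sensors would inherit the same dip. The cause is unknown.

Image a degron-free version identically, since dead-degron lines can be silenced. Normalize each control apex to its peripheral median, average at matched positions and divide your sensor ratios by that baseline. This assumes the same proportional bias in each line. Only a dip convincingly deeper than the control's suggests extra signaling.

Check the channels separately too. Stable TagBFP can build up in slowly dividing cells, though promoter activity affects both. If a dip remains after correction, a hormone-independent degron of similar turnover tests for that. Also tilt an apex, since blue light can be attenuated more on the flanks. An optical minimum should move off CLV3.

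I'd drop the hub claim, report the dip beside the control and publish the primordium patterns, which need no correction where the control is flat.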